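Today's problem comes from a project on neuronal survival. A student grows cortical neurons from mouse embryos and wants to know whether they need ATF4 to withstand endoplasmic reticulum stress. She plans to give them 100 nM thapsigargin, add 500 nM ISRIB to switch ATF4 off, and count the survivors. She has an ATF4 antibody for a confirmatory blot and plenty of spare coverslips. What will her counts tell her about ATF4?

They may tell her very little, because ATF4 may still be there. In rat cortical neurons at these doses, ISRIB brings back part of general protein synthesis while leaving ATF4 nearly intact. Our expectation that it removes ATF4 comes from cells such as HEK293, where it does. The neuronal evidence is thin, laboratories disagree, and the cause is unknown, so she must find out what her mouse cells do.

She needs four groups: vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414. That last drug inhibits PERK and shows whether ATF4 can be suppressed in her culture. Alongside, she should treat HEK293 cells to prove that her ISRIB works. If she can, she should try several thapsigargin doses.

Now for the part that matters most. She must measure both ATF4 and translation in the neurons themselves. A blot includes glia, whose ATF4 can fall with ISRIB. So she stains for ATF4 and MAP2 at about 6 and 24 hours, subtracts background, and scores nuclei separately in MAP2-positive and MAP2-negative cells. On sister coverslips, five hours into treatment, she gives 50 µM homopropargylglycine for 30 minutes in methionine-free medium and detects it by click chemistry. A cycloheximide control shows her the signal without synthesis.

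Write this down for each readout: the fraction reversed equals (stressor − stressor with drug)/(stressor − vehicle). If translation comes partway back while the ATF4 fraction stays near zero, ISRIB is active but selective. She should then confirm that CHOP and heme oxygenase 1 persist too.

In that case, her ISRIB group never tested life without ATF4, and it cannot stand in for PERK inhibition. Even if those neurons survive better, she has not shown that the remaining ATF4 saved them.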